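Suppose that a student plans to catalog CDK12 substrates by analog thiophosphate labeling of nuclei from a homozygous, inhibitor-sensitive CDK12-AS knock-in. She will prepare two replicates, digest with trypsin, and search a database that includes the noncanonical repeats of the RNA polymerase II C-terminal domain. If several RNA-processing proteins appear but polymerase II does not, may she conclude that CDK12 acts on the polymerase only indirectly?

One thinks first of the consensus repeats, which lack trypsin sites, but her search covers the noncanonical repeats that do yield peptides.

The weak point is an inference from absence in an assay of unknown sensitivity. Showing that an enzyme can be stopped does not measure how much it will modify in a tube. If the total is small, a few products may be seen while other, equally real ones are missed.

The RNA-processing proteins could be those few. CDK12-AS expressed only from its own locus can fail to label the C-terminal domain detectably, although that domain is an established substrate. Limited kinase and prior occupation of the sites are both plausible causes. She would be mistaking a low yield for an indirect mechanism.

The conclusion is unsupported, because a knock-in adequate for inhibition can label too faintly for mapping. She should express additional tagged CDK12-AS in the same line, confirm the higher level by immunoblot, and demonstrate cyclin K binding by immunoprecipitation. Severalfold more sites, including the polymerase, is a reasonable expectation, though the evidence for that size is thin. She should then retain sites present in both replicates and absent from two controls: wild-type nuclei with analog, and overexpressing nuclei with ordinary ATP.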